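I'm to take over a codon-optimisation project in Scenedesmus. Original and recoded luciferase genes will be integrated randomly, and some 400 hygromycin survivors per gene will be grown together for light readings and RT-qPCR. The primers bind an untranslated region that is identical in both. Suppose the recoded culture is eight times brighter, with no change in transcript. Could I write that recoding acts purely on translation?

Recoding can't have altered primer binding, since the target region is shared. I'm less comfortable about comparing two assays on a population in which hardly anyone may be producing anything. Spread a few producers among many idle cells, and the assay with the poorer separation from background loses the contrast first. The resulting disagreement looks like biology.

My survivors need only resist hygromycin, so many could be idle for luciferase. Light might still reveal the difference while both RNA readings sit near the floor, and I'd overlook a real rise in transcript. Unscreened Chlamydomonas pools can show this mismatch, probably from dilution. The case isn't well established, and other labs' findings are mixed, so I can only suspect it in Scenedesmus.

I couldn't make the claim from those cultures alone. First I'll assay about 160 random clones per gene, subtracting the parent's light and normalising to chlorophyll. If few express, I'll grow up the leading five of each, confirm their activity, and make DNase-treated RNA. With amplification well clear of parental and no-reverse-transcriptase controls, I'll see whether transcript rises with light. I'll limit my conclusion to top expressers and list the expressing fractions separately.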